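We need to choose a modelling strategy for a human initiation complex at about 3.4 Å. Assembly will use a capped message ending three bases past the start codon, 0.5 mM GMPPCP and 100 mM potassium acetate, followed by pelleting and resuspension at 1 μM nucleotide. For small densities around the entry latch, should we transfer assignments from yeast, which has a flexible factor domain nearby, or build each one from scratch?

Borrowing an assignment assumes that the same things were available to bind in both samples. Your construct opens up a site, and your protocol briefly floods it with a small relative of its normal ligand. A guest acquired that way may still be present at freezing, while a homologous model will tempt you to name it after the nearest protein.

In your case, the message stops before the latch, whose stacking surfaces and positive charges could accommodate GMPPCP. Transferring the yeast label would turn that into a conserved factor contact, which readers would take to be functional. Such retention is only tentatively supported, but mere proximity in another species is weak evidence too.

Build from scratch, and let GMPPCP be your first candidate for compact density in the empty latch. Pelleting and a nominal 500-fold dilution do not guarantee its removal. Begin by measuring against a nucleotide already in the map, since you are distinguishing roughly 0.5 kDa from a domain of several kilodaltons. If the density is large or joins a chain, try protein or RNA, and confirm that the yeast domain is conserved before using it. If it is solitary and nucleotide-sized, fit GMPPCP, then competing additives and ions, keeping one half-map back for validation. Leave it unbuilt if nothing is convincing. If GMPPCP fits well, report the density as consistent with that reagent and probably introduced during assembly at 0.5 mM.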